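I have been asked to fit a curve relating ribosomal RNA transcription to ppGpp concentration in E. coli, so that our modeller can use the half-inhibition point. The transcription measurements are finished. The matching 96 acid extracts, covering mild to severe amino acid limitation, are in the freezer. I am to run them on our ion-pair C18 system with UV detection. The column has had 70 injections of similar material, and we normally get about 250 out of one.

The half-inhibition point will only be as good as my concentration axis, and this column may already be distorting it. After just 30–50 injections, ppGpp can divide into a sharp peak and a flat, overlapping one. Integrating only the sharp part would pull my fitted value down by an unknown amount.

Divalent metals collecting on the column probably bind the phosphates, though that is inferred from EDTA's effect. Our solvent wash would leave them behind.

So I will confirm pH 8 tolerance, then pump 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and promptly 30 mL of 5% acetonitrile through our 150 × 4.6 mm column. Organic washing and ion-pair reloading follow. I will provisionally repeat this every 20–25 injections, checking a ppGpp standard every ten.

The mildly limited cultures could still be unreadable. I will spike extracts at those levels first, and move ppGpp to strong anion exchange if they fail. Only recovery-corrected concentrations will go into the fit.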